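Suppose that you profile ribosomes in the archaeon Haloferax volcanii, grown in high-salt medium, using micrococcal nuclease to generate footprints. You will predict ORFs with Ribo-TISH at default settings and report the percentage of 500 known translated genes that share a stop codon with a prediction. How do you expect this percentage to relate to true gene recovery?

The score checks where a prediction finishes and ignores how far it extends. Any measure of that kind gives incomplete answers full marks, and overstates success in proportion to how often they occur.

In bacteria, Ribo-TISH mostly produces short ORFs nested within genes, possibly in part because triplet periodicity is weak. Micrococcal nuclease tends to blur periodicity, so the same behavior is plausible in this archaeon, though it remains a suspicion. If it occurs, the percentage will be too high, and gene ends will be reported as recovered genes.

Since even the smallest in-frame fragment has its gene's stop, length must be tested directly. Count a gene when one same-strand prediction covers at least 70% of its coding region and the gene covers at least 70% of the prediction. Repeat at 1% and 90%. Close agreement would suggest that truncation is minor here. A steep decline, with nested calls visible in a genome browser, would confirm it. In either case, give all three values and treat the 70% figure as recovery.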